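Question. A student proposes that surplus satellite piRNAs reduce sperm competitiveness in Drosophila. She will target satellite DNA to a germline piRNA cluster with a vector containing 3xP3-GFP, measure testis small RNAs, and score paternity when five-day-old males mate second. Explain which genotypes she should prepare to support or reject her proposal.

Model answer. Her vector adds a promoter suited to open chromatin to a locus that operates in heterochromatin. This mismatch may yield RNAs that are measurable but wrongly made or delivered. Fluorescent males could then sire a normal share of offspring even if her proposal is right.

Sequencing cannot exclude this, because a marker can mask a cluster insertion's effect while its small RNAs are elevated. How widely that happens is unknown, so she should test it.

She needs three matched genotypes: the parent, an insertion with loxP-flanked GFP, and its Cre-excised derivative, checked by PCR and freed of Cre. Only the derivative can support a negative conclusion, and only at the dose achieved. A fourth genotype should raise the RNAs from their native array. A Kipferl knockout qualifies only once replicated testis sequencing confirms that rise in the genotype she mates.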